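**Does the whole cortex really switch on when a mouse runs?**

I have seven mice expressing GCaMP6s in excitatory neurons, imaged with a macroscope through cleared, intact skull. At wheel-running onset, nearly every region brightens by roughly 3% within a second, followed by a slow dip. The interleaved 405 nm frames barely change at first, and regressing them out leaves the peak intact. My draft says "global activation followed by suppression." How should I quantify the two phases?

**Best answer:** First find out how much of each phase appears without a calcium indicator. GFP-only mice can produce the same shape through cleared skull. Less blood in the light path means a brighter image, so hemodynamics can cause a quick rise, possibly through constriction of overlying vessels. Quiet 405 nm frames do not exclude this, since violet light is absorbed differently and samples different depths.

Prepare GFP mice with your surgery, promoter and optics, and put them through your exact pipeline. Compare onset-aligned ΔF/F by region at similar speeds, in both an early and a late window. If corrected GFP is flat in both, your correction is reasonable to use. The evidence against 405 nm correction is thin, and it need not fail everywhere.

Quantify each phase as GCaMP minus GFP, resampling mice and then onsets, and claim only clear differences. Glass in place of the skull should largely eliminate the fast artifact, although the slow dip will persist.

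Running does activate cortex, but for now write that fluorescence rose and fell and that the neural contribution is undetermined.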